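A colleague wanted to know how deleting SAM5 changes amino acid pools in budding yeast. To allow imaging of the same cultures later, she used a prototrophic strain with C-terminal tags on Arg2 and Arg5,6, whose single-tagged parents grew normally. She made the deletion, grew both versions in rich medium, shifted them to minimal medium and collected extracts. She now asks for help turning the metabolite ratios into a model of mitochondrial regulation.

These ratios arise from the deletion acting on cells that already carry two tags, and the tags' effects need not cancel. Together they can make otherwise wild-type yeast require arginine, while loss of SAM5 can remove that requirement. Her reference cells may therefore have been starving while her mutant grew.

Neither the healthy parents nor Arg5,6 cleavage excludes this, even though the kinase that binds Arg2 should end up untagged. Switching to tagged Arg7 with Arg5,6 is no automatic remedy, since that pair can fail in the deletion mutant.

Before modeling, she needs eight genotypes: untagged, each single and the double, all with and without SAM5. She should spot washed cells, diluted tenfold serially from OD 0.5, on rich plates and on minimal plates with and without 1 mM arginine, using independent isolates. Her own plates matter because the evidence covers only one strain background.

If her reference needs arginine, she should collect new extracts from untagged or validated single-tagged strains. Supplementing would compromise the model, because arginine represses and inhibits its own synthesis.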